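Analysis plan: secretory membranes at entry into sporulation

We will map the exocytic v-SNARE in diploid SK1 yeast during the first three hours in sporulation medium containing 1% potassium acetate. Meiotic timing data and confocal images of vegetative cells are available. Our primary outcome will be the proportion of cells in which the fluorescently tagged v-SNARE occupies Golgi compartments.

Our provisional reporter will be GFP-Snc2, expressed from the SED5 promoter at its own locus. At low expression, acetate starvation leaves Snc1 almost uniformly diffuse while Snc2 stays punctate, so Snc1 alone could give a false negative. The integral protein Drs2, fused to three mCherry copies, will define the trans-Golgi network, because starvation can dislodge peripheral markers. We will score cells for foci in each channel before assessing overlap. Since these expectations derive from one background in 2% acetate, we will compare identically tagged paralogs under our conditions before finalizing the choice.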